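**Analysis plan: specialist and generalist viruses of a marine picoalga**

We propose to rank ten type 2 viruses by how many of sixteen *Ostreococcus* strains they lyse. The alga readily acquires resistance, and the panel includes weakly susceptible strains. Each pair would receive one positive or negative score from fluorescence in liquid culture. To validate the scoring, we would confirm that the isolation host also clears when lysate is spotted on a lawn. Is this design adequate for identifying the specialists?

A negative score arises whenever an assay detects no lysis at the dose applied, and that can happen on a strain that another assay would score as positive. In *O. tauri* with these viruses, weakly susceptible strains can be cleared in soft agarose without lysing in liquid. A liquid screen can miss up to about half of the plate positives on such hosts, making a virus look more specialised than it would on plates. The cause has not been established.

The proposed design is therefore inadequate. Its validation uses the highly susceptible isolation host, on which the formats can agree despite a gap elsewhere. We will amend it as follows.

**Measurements.** All 160 pairs will be tested in both formats with the same lysates, starter cultures, light and temperature. Cells embedded in medium with 0.15% agarose will receive duplicate 3 µl spots, scored at 7 days. Triplicate 200 µl liquid cultures will contain 10^6 cells per ml and 10^7 virus particles per ml. Their chlorophyll fluorescence will be followed against uninfected controls for 15 days.

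**Scoring.** Liquid calls will use the whole curve, so that slow lysis and lysis followed by regrowth are counted. Each pair will retain separate plate and liquid scores with their doses.

**Disagreements.** Both assays will be repeated with tenfold dilutions and a virus-free filtrate control. Discrete plaques will be taken as evidence of propagation. Clearing seen only in concentrated spots will be reported as unconfirmed infection. If raising the dose produces lysis in liquid, we will first try standardising the dose and check whether the gap closes.

**Interpretation.** We will rank the viruses once for each format, without assuming that either ranking represents productive infection. We will describe a virus as a specialist on this panel only if its range is narrow in both, and otherwise report that its breadth depends on the assay.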